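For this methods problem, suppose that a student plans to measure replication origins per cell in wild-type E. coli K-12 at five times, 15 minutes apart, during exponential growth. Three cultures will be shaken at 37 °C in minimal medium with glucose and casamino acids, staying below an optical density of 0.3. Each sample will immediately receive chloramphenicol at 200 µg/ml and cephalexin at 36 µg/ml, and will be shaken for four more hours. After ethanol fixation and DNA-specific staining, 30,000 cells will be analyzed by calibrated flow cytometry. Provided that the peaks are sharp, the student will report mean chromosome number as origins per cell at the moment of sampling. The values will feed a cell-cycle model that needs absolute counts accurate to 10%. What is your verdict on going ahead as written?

Your student's final chromosome count equals the origins present at sampling only if initiation stops promptly, existing forks finish, division stops, and each recorded event is one cell.

Most of that is well covered. Dilute cultures should be in balanced growth, four hours is normally ample for wild-type forks to finish, and substantial stalling would smear the peaks. Cephalexin at this dose should block division quickly, although deeply constricted cells may still separate. Lysis is unlikely with growth arrested. Calibration, DNA-specific staining and ordinary singlet gating deal with the readout, and 30,000 cells make counting error negligible.

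The less secure step is stopping initiation. Chloramphenicol at this high dose halts translation rapidly, but firing an origin uses proteins already present, together with transcription. Unlike rifampicin, chloramphenicol leaves transcription running, so cells with nearly enough active DnaA might still initiate after sampling. A cell that fires all four origins then finishes with eight chromosomes and lands in a perfectly sharp peak. Sharpness therefore demonstrates completion, but says nothing about when initiation stopped.

Could that exceed your tolerance? Assuming a 30-minute doubling time, five minutes' worth of extra initiations would multiply the count by 2^(5/30) ≈ 1.12, already beyond 10%. I don't know that the escape is this large in your strain, but nothing in the plan bounds it. All three cultures and five time points would share the bias, so their agreement would not reveal it.

I would not go ahead exactly as written. Use rifampicin at about 300 µg/ml in place of chloramphenicol, keeping the cephalexin and everything else. Because rifampicin also needs time to enter cells, take one precaution: split an initial sample between that dose and double the dose, and confirm that the peaks are sharp and the mean does not fall appreciably.

I expect chloramphenicol would give equal or higher counts, though findings on whether it inflates them vary from lab to lab. I am unsure whether its bias would exceed 10%, but reasonably confident that a dose-independent rifampicin result will be accurate enough for your model.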